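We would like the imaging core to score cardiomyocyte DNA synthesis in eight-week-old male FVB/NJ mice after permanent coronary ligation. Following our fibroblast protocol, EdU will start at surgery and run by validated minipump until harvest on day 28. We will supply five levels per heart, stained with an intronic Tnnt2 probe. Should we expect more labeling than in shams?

False positives from adjacent fibroblasts are the usual concern, but your nuclear probe deals with those. A protocol inherited from faster cells can also miss slow ones, provided that observation stops before they respond. Enzyme injected into brain ventricles, for instance, seems not to reach neurons if checked on the first day, though it appears by the second. In your model, first-week EdU catches at most about a tenth of the cardiomyocyte peak, which falls around days 12–15.

Your labeling has no such cutoff, because it continues through that peak. Expect sparse positives above nearly blank shams. Peak injections label about 0.5% of border and 2% of infarct cardiomyocyte nuclei, and continuous delivery may give more. Please send the slides as planned.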